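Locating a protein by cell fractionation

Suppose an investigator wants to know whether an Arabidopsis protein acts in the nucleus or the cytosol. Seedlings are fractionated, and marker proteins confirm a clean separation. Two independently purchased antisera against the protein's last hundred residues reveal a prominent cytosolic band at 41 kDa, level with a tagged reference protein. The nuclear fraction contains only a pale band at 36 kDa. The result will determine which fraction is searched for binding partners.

A localization is only as reliable as the band assignment beneath it. Here the two candidates lead to opposite conclusions. The cytosolic band looks well supported, but antisera against the same stretch can bind the same unrelated protein, and tags can reduce mobility out of proportion to their mass. A scarce nuclear target could therefore run below both the reference and an abundant cytosolic off-target.

Establish identity before seeking partners. First, fractionate wild-type and null seedlings in parallel, having confirmed that the mutant lacks full-length transcript. Second, load matching fractions equally and probe with both antisera and an antibody to the amino terminus. Third, express the protein in plant cells with and without its tag, include an empty-vector control, and take the untagged form as the guide to position.

Assess the nuclear and cytosolic bands separately. A genuine band is lost in the mutant, reacts with antibodies to both termini and runs consistently with the untagged form. One that persists in a true null is probably nonspecific, however prominent. The additional controls can largely be omitted if a verified knockout has already identified the band with the same antiserum and material.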